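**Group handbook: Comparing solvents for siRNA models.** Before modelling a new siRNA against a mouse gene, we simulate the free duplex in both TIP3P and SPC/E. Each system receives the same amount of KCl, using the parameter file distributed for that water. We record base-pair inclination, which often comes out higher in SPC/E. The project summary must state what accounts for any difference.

1. Also run each water with the other's ion file, as a control only. Our standard comparison changes water and ions together, so it cannot isolate hydration.
2. Keep boxes and ion numbers equal, because both affect binding.
3. Count K⁺ within about 3.5 Å of RNA. At equal concentration, the SPC/E version usually contacts phosphates and the major groove more.
4. Average the inclination change from switching ions across both waters, checking it against replicate noise. This gives the ions' share, likely the larger one. Only the remaining gap belongs to water.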